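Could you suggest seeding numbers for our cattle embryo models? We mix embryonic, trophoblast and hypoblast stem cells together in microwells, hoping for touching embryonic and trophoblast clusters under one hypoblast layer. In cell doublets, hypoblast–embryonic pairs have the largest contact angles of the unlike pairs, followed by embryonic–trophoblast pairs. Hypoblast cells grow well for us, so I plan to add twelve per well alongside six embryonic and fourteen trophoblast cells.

Try fewer hypoblast cells. Your angles suggest that they outcompete trophoblast for the embryonic surface, so twelve could seal that cluster off. Scarce hypoblast leaves room for trophoblast to attach and can spread over both later. Hold the other counts fixed and compare three, five, eight and twelve. Stain all three lineages on days 1 and 3, then choose a dose that preserves embryonic–trophoblast contact and eventually covers both clusters. This reasoning comes from mouse cells, and results across labs are mixed, so let that series decide for cattle.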